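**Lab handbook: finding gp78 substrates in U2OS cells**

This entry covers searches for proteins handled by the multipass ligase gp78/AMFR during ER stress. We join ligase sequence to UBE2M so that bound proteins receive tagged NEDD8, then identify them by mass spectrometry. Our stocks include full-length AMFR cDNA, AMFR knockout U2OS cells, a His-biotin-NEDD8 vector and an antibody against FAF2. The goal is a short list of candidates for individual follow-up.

1. Clone three UBE2M fusions: CUE alone, CUE through G2BR, and the full RING deletion. The last preserves native architecture but can be expressed and almost inactive, while the short pieces can label membrane-anchored targets. If limited to one, make CUE through G2BR.
2. Transfect each with tagged NEDD8 into knockout cells. Include unfused AMFR to define background.
3. Blot for the fusion, total conjugates and modified FAF2. Advance only constructs passing both activity tests, because expression does not demonstrate transfer. Always run this pilot, since the expected ranking has only qualitative support.
4. Screen two active fusions where possible, purifying on nickel and then streptavidin, because boundaries affect yield. More hits need not mean greater specificity.
5. Run unfused UBE2M and binding-defective controls, and remember that CUE may capture other ligases' substrates. Look for AMFR, FAF2 and BAG6 to confirm recovery.
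6. Validate with intact AMFR by endogenous co-immunoprecipitation, purified-protein binding and denaturing ubiquitination assays after changing AMFR levels. Labeling only nominates candidates, and fragments may miss targets recognized inside the bilayer.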